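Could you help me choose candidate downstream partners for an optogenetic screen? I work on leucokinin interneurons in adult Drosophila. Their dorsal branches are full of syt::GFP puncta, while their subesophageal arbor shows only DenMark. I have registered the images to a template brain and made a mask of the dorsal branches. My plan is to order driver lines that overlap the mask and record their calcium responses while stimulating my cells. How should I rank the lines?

Revisit the mask before ordering, because it may exclude real targets. In peptide-producing cells, syt::GFP can mostly report dense-core vesicles. Your subesophageal arbor could release a classical transmitter from clear vesicles and still look blank, however bright the dorsal branches are.

First, cross in nsyb::GFP, stain for leucokinin, and compare both with your current markers, using single-cell clones to establish which branches belong together. If the subesophageal arbor has nsyb::GFP puncta without peptide, add it to the mask as a probable mixed input and output region. If both vesicle reporters and peptide are absent, leaving it out is reasonable.

Next, rank candidates for synaptic transmission by overlap with nsyb::GFP puncta. Keep a separate ranking for cells near peptide-rich varicosities, since peptide release often needs no synapse.

The reporter bias is inferred from one cell class, so confirm disputed output with serial immunogold electron microscopy, looking for clear-vesicle clusters opposite postsynaptic thickenings. If you must order now, include lines overlapping both arbors. The screen cannot recover partners that you never test.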